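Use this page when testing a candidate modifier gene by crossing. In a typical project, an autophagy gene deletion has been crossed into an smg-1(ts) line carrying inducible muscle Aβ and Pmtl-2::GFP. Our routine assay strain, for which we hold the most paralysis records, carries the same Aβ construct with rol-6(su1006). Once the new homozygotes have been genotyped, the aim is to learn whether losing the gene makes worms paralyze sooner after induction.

1. Use the GFP-marked Aβ parent as the control. Our routine strain is unsuitable because Rollers, for all their odd movement, paralyze later than GFP worms with the same construct. Beside it, a harmless deletion could appear to worsen toxicity.
2. Confirm that the cross retained homozygous smg-1(ts), since temperature control of expression depends on it.
3. Pilot the timing afresh. Move synchronized L3 larvae from 16°C to 25°C and inspect them every two hours from hour 12, because a timetable inherited from Rollers may miss the first cases.
4. Assay mutant and parent together on at least three occasions, with three populations and over 100 animals in total per genotype, so that one unusual plate cannot decide the outcome.
5. Subtract the parent's time to half paralysis from the mutant's on each occasion. Consistently negative values indicate earlier paralysis that a marker difference cannot explain.
6. Leave the Roller records out of the calculation. Evidence for their delay comes from few strains, and its size may not transfer. To see it locally, run the two original Aβ lines side by side.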